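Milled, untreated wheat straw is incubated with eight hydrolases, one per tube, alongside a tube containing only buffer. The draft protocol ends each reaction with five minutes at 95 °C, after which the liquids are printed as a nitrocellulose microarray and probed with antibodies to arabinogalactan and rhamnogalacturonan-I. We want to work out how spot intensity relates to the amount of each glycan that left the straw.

Let B be the glycan that buffer releases, E the enzyme's net contribution, and f the fraction still detectable after stopping. In the linear range, intensity is proportional to f(B + E) for digests and fB for controls. Heating can push f well below one, probably by precipitating protein-linked glycans. Subtraction leaves fE, and a ratio conceals f, so identically heated controls reveal nothing. Evidence is too thin to supply f. Therefore ice the reactions, centrifuge and filter cold, and freeze until printing. Allow heat only where heated and unheated buffer controls agree within replicate variation.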